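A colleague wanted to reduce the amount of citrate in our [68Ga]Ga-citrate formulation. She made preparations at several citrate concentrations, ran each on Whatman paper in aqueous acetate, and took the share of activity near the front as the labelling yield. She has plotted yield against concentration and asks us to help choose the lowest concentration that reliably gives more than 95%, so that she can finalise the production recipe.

Repeat the series with iTLC-SG strips before selecting a concentration. In aqueous acetate, paper can carry part of the free gallium to Rf 0.95 alongside the product, leaving only the remainder visible near 0.2. Incomplete labelling would then look better than it is, and she could choose too little citrate. The existing curve cannot be repaired, because the migrating fraction is unknown.

For the new runs, use 100 mL water containing 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid. This behaviour has not been seen consistently across laboratories, so begin with separate eluate and product controls. All the eluate should lie near Rf 0.1, well clear of product near 0.9.

Calculate each yield as 100 × counts above about Rf 0.5 / total strip counts, after background and decay correction. Also measure colloid as the origin percentage on iTLC-SG in acid-citrate-dextrose solution A, without deducting it a second time. She can then replot the yields and pick the lowest concentration whose repeat preparations stay above 95%.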